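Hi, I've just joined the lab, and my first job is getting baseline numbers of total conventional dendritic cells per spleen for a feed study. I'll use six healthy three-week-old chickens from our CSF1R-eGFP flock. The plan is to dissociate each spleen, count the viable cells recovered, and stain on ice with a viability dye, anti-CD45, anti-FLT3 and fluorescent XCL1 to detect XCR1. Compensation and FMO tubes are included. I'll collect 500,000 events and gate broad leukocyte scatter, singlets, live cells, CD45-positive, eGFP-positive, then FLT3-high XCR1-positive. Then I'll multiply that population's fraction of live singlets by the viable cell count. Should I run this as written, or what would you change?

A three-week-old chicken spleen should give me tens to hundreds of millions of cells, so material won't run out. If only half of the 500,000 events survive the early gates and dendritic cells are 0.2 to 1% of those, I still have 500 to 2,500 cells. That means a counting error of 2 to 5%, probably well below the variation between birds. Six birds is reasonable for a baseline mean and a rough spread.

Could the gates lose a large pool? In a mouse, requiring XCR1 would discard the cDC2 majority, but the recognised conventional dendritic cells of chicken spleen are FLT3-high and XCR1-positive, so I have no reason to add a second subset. None of this establishes that all those cells reach the final gate. They must first pass as eGFP-positive, and knowing that a reporter labels a cell type doesn't tell me that it labels every member. Transgenes can be expressed unevenly even where the native protein is uniform. Do I need green to exclude anything? Macrophages should already fall outside FLT3-high XCR1-positive, and the viability dye removes dead cells that stain nonspecifically. I would be accepting a possible loss for almost no gain in purity.

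Reasoning takes me no further on whether the loss is trivial. It took experiments on this reporter line to find, on limited evidence so far, that about 20% of these cells tend to be negative or low, which an eGFP histogram of the final population would expose. That is well beyond my counting error, and more events or birds would not shrink it.

I'll drop the eGFP gate, since it risks biasing the baseline downward, and count FLT3-high XCR1-positive cells among all live CD45-positive singlets, scaling up as planned. I'll inspect their eGFP afterwards in each bird, purely to describe them.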